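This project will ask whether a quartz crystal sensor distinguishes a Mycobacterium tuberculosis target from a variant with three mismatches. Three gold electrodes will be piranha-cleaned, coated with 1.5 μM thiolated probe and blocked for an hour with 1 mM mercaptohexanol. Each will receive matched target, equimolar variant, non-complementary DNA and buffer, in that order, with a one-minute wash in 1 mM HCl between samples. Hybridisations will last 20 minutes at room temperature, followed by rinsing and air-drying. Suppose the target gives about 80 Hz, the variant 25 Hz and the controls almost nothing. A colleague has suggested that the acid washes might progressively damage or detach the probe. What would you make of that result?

Your colleague's worry deserves a look because the samples always run in the same order. A probe layer that deteriorated with each wash would also give a large signal, then a smaller one, then almost nothing, and it would do so on all three electrodes.

Brief acid regeneration suits short DNA probes anchored to gold through a thiol. It relies on base pairing coming apart quickly when the bases are protonated at low salt, while the strand and its anchor survive. Your surface is exactly that kind of material, and the mycobacterial origin of the sequence changes none of this chemistry. The gold-sulphur bond tolerates pH 3 well. Acid does depurinate DNA, but at this pH and room temperature appreciable damage takes many hours or longer. The variant meets a surface that has had just one minute of it. To explain a fall from 80 to 25 Hz, that minute would have to disable about 70% of the probe, whereas I would roughly expect a few percent at most, mainly loosely adsorbed strands that the mercaptohexanol had not already displaced.

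The other possibility is that the wash leaves matched target behind, occupying sites the variant could have used. Again, most of the sites would have to remain blocked. That is unlikely for a short duplex, and it would be obvious because the dry frequency would fail to return to its starting value after washing.

I would read the result as real sequence discrimination. The variant gives about 30% of the matched signal, which is reasonable for a duplex weakened by three mismatches, and the controls indicate little nonspecific binding. The sensor distinguishes the two at equal concentration, although a 25 Hz reading from an unknown sample could also mean less matched target. A final repeat of the matched target would answer your colleague directly, and I would expect it to come back close to 80 Hz.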